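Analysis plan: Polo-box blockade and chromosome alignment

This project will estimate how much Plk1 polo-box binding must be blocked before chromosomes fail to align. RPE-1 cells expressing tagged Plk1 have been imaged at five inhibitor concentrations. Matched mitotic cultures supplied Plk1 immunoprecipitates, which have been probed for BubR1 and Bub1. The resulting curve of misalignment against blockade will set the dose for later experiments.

Blockade will be estimated from phosphorylated PBIP1/CENP-U, a partner primed by Plk1 itself. BubR1 and Bub1 would inflate the threshold we seek. They require Cdk1 priming and can decline by a third to more than half without being displaced, probably through weakened feedback from Plk1 to Cdk1. Nocodazole with okadaic acid does not reliably prevent this.

At every concentration, we will divide background-corrected, slow-migrating PBIP1 by recovered bait, then divide by the corresponding vehicle value to give F. Misalignment will be plotted against 1 − F.

A parallel line will carry inhibitor-resistant Plk1, with resistance and phosphopeptide binding confirmed in vitro. Declines in that line will count as indirect or off-target. The adjustment 1 − F(wild type)/F(resistant) will be secondary, because it is unvalidated and presumes equal, multiplicative indirect effects.

Concentrations that deplete input phospho-PBIP1 will be repeated with shorter exposure, even if total PBIP1 is constant. Since the evidence is limited and inconsistent across groups, we will fit the threshold only after verifying that resistant-bait F remains close to 1 in RPE-1 cells.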